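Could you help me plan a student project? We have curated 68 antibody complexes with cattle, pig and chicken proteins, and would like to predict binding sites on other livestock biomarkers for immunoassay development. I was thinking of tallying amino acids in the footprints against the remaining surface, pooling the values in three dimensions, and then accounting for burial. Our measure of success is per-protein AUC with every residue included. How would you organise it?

I would make one change before anything else: tally the footprints against the entire remainder of each protein, interior included. Footprints look fairly similar to ordinary surface, whereas surface and interior differ sharply, and your AUC rewards recognising that difference. Accounting for burial afterwards does not win it all back. Stricter filters tend to cost more, potentially several hundredths of AUC.

Have the student group homologues into folds and fit on the training portion only. Define footprints at 4 Å, down-weight near duplicates, add pseudocounts, and take the log of each amino acid's footprint frequency divided by its background frequency.

Next, on the antibody-free biological assembly, add up these values around each residue with weight 1 − 0.8d/k for Cα distances d up to k. Try radii from 4 to 28 Å, expecting a wide one to win. Mix in exposure last, using the negated half-sphere neighbour count and a tuned weight, for perhaps another 0.01.

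Finally, run your original design on the same folds, paired by family, and switch only if it does better.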